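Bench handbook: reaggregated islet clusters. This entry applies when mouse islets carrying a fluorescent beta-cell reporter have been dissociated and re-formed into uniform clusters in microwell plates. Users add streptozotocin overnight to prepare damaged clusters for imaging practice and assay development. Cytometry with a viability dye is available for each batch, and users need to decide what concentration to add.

1. Titrate while counting non-beta survivors too, because GLUT2 uptake does not ensure they are spared. Intact islets can go from selective loss at 1 mM to near-total death at 1.5 mM over 16 hours. That tentative window may differ in clusters.
2. Pool medium with dispersed cells, since dead cells detach.
3. Divide each type's living percentage of all cells, dead included, by its vehicle value. Check recovery with beads, since unequal losses distort this ratio.
4. Accept doses that lower beta survival while non-beta survival stays near one. If both fall, use less.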